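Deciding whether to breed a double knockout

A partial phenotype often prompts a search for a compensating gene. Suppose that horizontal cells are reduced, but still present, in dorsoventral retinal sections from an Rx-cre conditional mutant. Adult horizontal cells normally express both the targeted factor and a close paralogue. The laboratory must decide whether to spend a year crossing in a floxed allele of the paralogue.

Compensation is a reasonable explanation only if the remaining cells have lost the first factor. With Rx-cre, deletion can be thorough on the nasal side yet mosaic along the dorsoventral axis. If a quarter of the sampled lineage escapes, roughly a quarter of the cells will remain without any help from a paralogue.

Before breeding, stain spare sections for calbindin together with the targeted factor. Then collect fresh eyes, recording orientation and laterality, and map the factor in wholemounts. Nasal completeness has little documentation, so let this map identify the fully deleted territory. Count horizontal cells there, in wholemounts or nasotemporal sections, against the same position in controls. Keep mosaic regions out of that estimate.

If the deleted territory lacks horizontal cells and those elsewhere retain the factor, incomplete recombination explains the partial phenotype, and these counts give no reason for the cross. If horizontal cells persist without the factor, compensation becomes one hypothesis worth testing. Any later comparison of single and double mutants should also use fully deleted, matched regions.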